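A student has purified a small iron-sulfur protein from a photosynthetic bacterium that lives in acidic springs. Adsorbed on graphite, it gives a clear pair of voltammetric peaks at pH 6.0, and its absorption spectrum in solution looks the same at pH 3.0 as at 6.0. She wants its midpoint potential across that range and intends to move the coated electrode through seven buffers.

Start with what produces a peak. For an adsorbed couple, the baseline-subtracted area on a plot of current against potential is S = nFAvΓ. Here n is the number of electrons, F is the Faraday constant, A is electrode area, v is scan rate and Γ is the coverage of electroactive protein.

Write Γ as total coverage multiplied by the fraction still able to exchange electrons. A solution spectrum measures neither factor. Acid changes the protein's charge, and the surface may then distort a fold that is stable in solution. The active fraction can therefore fall permanently while the protein stays attached, even at its native pH.

In the same buffer at the same scan rate, nFAv cancels from a ratio of areas. Thus R = S(after)/S(before) measures what survives an acid excursion. Handling also removes protein, so, if the losses are independent, R/R(control) isolates survival of the acid. This gives the procedure.

1. Collect the essential data at pH 6.0.
2. Lower the pH in small steps, using a fresh film for each. Scan at 6.0, at the test pH and at 6.0 again.
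3. Obtain R(control) from identical transfers made entirely at 6.0.
4. Accept pH values with a clear wave and recovery matching the control. Discard unrecovered films, and take no midpoint from a remnant, which may represent an atypical minority.
5. Where the wave fails, check the dissolved protein by circular dichroism and visible absorption. Repeat the voltammetry under a dialysis membrane to prevent escape, and add salt to test for reversible electrostatic effects. Persistent loss with intact spectra implicates the surface.
6. Use surface infrared spectroscopy to distinguish absent from altered protein. Read amide I shifts alongside electroactivity, since orientation also affects them.
7. Below the limit, try preincubating with a surface-tolerant redox partner, trapping both and scanning near 2 mV/s. Compare with each protein alone, a non-partner and a redox-inactive variant. The mediated peak depends on kinetics and gives no midpoint.

Distortion is a probable explanation resting on limited evidence, and some proteins are unaffected. Measure the limit for each protein and surface.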